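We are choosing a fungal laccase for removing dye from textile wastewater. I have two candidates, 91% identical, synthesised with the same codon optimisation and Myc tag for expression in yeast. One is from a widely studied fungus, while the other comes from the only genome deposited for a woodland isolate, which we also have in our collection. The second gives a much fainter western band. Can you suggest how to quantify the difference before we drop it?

Quantifying now could make you reject a good enzyme because of a database mistake. Synthesis reproduces whatever the record says, and overall identity conceals short defects. For example, RefSeq rhesus lymphocryptovirus gH has a probable assembly error near residue 614 that leaves it full length, yet removes a cysteine and cripples expression. That is evidence from one gene, so your laccase needs its own check.

Start by amplifying and sequencing the gene from the woodland isolate. Align its translation with the deposited protein and several other laccases, residue by residue. Watch for mismatches clustered beside a gap, missing conserved cysteines and new prolines. Examine the native DNA at such sites, where neighbouring insertions or deletions can shift and then restore the frame.

If your reads and conservation both favour another version, build it. Express both versions beside the familiar laccase, blot serial dilutions from equal total protein, and normalise unsaturated bands to a total protein stain. Recovery would implicate the altered segment. If the sequences agree, investigate gene copy number, solubility and real differences between the enzymes.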